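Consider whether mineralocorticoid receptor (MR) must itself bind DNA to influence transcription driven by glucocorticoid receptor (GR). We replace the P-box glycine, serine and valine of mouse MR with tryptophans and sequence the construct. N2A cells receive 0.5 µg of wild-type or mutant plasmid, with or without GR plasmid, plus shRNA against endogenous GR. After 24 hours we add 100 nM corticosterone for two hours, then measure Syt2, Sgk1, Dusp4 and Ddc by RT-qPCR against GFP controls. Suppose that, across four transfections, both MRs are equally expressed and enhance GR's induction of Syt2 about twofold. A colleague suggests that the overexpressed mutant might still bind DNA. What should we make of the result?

I first ask how much binding this mutant could plausibly retain. The P-box lies in the recognition helix, which fits closely into the major groove. Three tryptophans both remove the normal recognition surface and add bulk that the groove cannot readily accommodate. Overexpression can compensate for a modest affinity loss, but here residual binding would have to deliver the full wild-type effect at equal expression. I find that very unlikely. A gel shift on a response element could document the defect, whereas ChIP with GR present would also detect tethered MR.

Could MR simply be adding its own induction to GR's? The wells without GR plasmid measure that directly, and I would expect the mutant to do little there, since it cannot recognise its response element.

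I would therefore take the result at face value: MR does not need its own sequence-specific DNA binding to enhance GR's induction of Syt2 in these cells. Recruitment through DNA-bound GR is the likeliest explanation, although expression data alone do not establish it. I would test that by looking for GR-dependent occupancy of mutant MR at Syt2, and judge Sgk1, Dusp4 and Ddc on their own results.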